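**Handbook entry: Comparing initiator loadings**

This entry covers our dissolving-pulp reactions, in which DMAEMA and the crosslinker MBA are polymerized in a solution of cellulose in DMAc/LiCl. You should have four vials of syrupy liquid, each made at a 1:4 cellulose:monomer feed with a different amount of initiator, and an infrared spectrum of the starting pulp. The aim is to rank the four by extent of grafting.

Precipitating immediately counts trapped, insoluble PDMAEMA microgel as graft, potentially overstating the result by an order of magnitude.

1. Dilute fivefold with DMAc/LiCl (6.6 wt% LiCl) to thin the liquid while keeping cellulose dissolved.
2. Spin at 1,450 × g for 10 minutes, because the roughly 30 µm particles will sediment.
3. Filter the supernatant through a 10–16 µm sinter to catch stragglers.
4. Only now add water, since regenerating cellulose encloses any particles present.
5. Wash, dry and rank by the 1724/897 cm⁻¹ intensity ratio, which compares ester with cellulose without proving attachment.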